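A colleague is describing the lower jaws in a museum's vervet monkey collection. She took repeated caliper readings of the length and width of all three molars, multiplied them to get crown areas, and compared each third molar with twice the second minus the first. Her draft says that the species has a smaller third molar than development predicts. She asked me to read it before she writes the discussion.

The draft's claim holds, at most, for area. The same third molars can fall below the inhibitory cascade prediction by area and above it by length. Area includes width, which need not change along the row as length does. A broad second molar raises the predicted area, and a narrow third molar lowers the observed one.

Neither measure is established as better. The model was framed in area, but length may be less genetically tied to body size. I asked for three revisions.

First, calculate D = (M3 − 2M2 + M1)/M1 for every monkey, once from lengths and once from areas, using identical jaws. Positive values mean a third molar larger than predicted.

Second, bootstrap individuals to obtain a 95% interval for each mean, and state each direction with its measure.

Third, keep the unqualified word "smaller" only if both intervals lie below zero. Otherwise, examine the width ratios for shape differences before suggesting a developmental cause.

The evidence for reversal comes from a single rodent species, so her two answers may well agree. Her existing readings are enough to find out.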